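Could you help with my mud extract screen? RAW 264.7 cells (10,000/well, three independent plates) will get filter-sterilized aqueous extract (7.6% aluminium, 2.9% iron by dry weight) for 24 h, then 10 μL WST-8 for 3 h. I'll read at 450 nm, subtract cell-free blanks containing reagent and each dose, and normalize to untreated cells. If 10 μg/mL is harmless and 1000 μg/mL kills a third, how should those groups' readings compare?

WST-8 is reduced to a soluble orange formazan by electrons from cellular NADH and NADPH, relayed through a mediator in the reagent. Within the linear range, absorbance at 450 nm therefore tracks the number of metabolically active cells in the well.

The metals deserve a moment's thought. If those percentages describe the dried extract, 1000 μg/mL supplies roughly 2.8 mM aluminium and 0.5 mM iron. Aluminium has no redox chemistry under these conditions, and iron in aerated, neutral medium will be mostly ferric, which won't reduce the dye. Both may form some hydroxide or phosphate haze, and iron adds a little colour, but your blanks contain the same dose and the reagent. They subtract colour, scattering and any direct dye reduction by the extract, so I would expect the corrected signal to follow the cells.

The 10 μg/mL group should read about the same as untreated cells, near 100%, and the 1000 μg/mL group should read about 67%, assuming the survivors have roughly normal metabolism. For illustration, if untreated wells give a corrected absorbance of 1.20, the low dose should give about 1.20 and the high dose about 0.80. The raw high-dose reading may be somewhat above that because of its larger background, which is why each dose needs its own blank subtracted before you normalize.

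Calculate the percentages within each plate, then treat the three plates as your independent replicates. With ordinary well-to-well scatter of roughly 5–10%, the low dose should overlap the control, while the one-third drop at the high dose should stand out clearly.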